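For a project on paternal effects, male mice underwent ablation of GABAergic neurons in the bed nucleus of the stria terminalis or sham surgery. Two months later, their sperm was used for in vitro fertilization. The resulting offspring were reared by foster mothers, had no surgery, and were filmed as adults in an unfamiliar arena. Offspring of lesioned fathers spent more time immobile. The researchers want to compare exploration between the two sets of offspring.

**1. The filmed mice had no surgery. Why does that matter?**

Their inhibitory neurons were never removed, so their pauses cannot be seizures caused by a lesion in their own brains.

**2. When would immobility call for EEG?**

It would if the fathers were tested. Their ablation can cause epilepsy within two months, and new surroundings appear to provoke seizures, so they would need video with EEG during testing.

**3. How should this analysis proceed?**

Score immobility and distance blind to group, account for shared fathers and litters, and report the difference as ordinary exploratory behavior.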